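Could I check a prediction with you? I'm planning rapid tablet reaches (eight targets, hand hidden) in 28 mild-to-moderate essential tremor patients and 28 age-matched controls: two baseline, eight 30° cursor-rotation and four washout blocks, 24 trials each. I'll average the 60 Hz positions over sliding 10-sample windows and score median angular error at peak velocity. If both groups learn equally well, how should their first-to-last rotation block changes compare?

Let's start with whether tremor could make poor execution look like poor learning. Suppose, roughly, that peak velocity comes 4 to 5 cm into the reach and the pen oscillates sideways by 1 to 3 mm. We get about 1 to 4° of error on a single trial, against a 30° rotation. Our ten-sample window lasts 167 ms, so it cancels a 6 Hz oscillation and passes only about 20% at 5 or 8 Hz and 40% at 4 Hz. That usually leaves a degree or less. Tremor phase varies between reaches, so the median of 24 signed errors shrinks this further, and any steady directional bias drops out when we subtract one block from another. To mimic even a 20% learning deficit, we would need a bias that changes by 3 to 4° over the session, which is far more than we have left.

Now let's check timing. If patients move more slowly, could they correct visually before we measure? A rapid reach lasting roughly 300 to 400 ms peaks at 150 to 200 ms, and a centred window looks about 80 ms beyond that. Visual corrections only begin to bend the path appreciably at around 200 ms, so they touch the last few samples, where their displacement is still small. Patients would have to be substantially slower for this to matter, and we can see that directly from their times to peak velocity.

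So, if both groups learn equally well, we should see about the same first-to-last reduction in error. As a rough guide, the first block will sit at 20 to 25°, because some learning happens within it, and the last at 5 to 10°, near plateau after 192 trials. We expect a drop of around 15° in both groups.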